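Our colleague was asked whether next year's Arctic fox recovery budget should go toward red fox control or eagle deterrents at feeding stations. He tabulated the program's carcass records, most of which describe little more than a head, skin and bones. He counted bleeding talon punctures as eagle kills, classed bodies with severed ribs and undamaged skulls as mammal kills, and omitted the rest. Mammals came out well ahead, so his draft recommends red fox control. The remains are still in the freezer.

The recommendation should wait, because his sorting can move eagle kills into the mammal column. Birds may eat away talon wounds within hours, eagles can sever ribs while feeding, and they can kill Arctic foxes without piercing the skull.

He should reexamine every carcass, starting inside the mouth, where a fox that bit its attacker may still hold feathers. After noting whether the jaws are closed, he should thaw the head and search from teeth to throat. Any feathers need photographing in position, collecting with clean forceps, storing dry and separately, and identifying, since meals and ravens also supply feathers. He should then take DNA swabs from wounds, skin the upper neck and shoulders, and check rib ends for tooth marks.

The new table should distinguish eagle kills (talon wounds with hemorrhage), probable eagle kills (eagle feathers in the mouth and no other killer indicated), mammal kills (bites that bled) and undetermined deaths. Empty mouths rule nothing out. Error rates are unknown, so he should consult field photographs and rank the predators both with and without probable cases. If the ranking flips, or undetermined deaths dominate, these records cannot settle the budget.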